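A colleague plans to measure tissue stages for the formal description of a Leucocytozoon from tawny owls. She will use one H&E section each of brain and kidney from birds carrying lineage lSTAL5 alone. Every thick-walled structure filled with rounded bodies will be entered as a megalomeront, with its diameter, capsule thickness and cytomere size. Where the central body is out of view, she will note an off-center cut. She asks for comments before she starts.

The off-center cut needs testing. In this host and lineage, apparent meronts can cluster inside a blood vessel whose wall resembles a capsule, so her "capsule thickness" could describe the owl's vasculature. The pattern is known from very few birds, mainly by morphology in brain and by actin staining of a single kidney cluster.

Wherever the central body is missing, she should stain an adjacent section for smooth muscle actin (clone 1A4, 1:500, after pH 6.0 citrate retrieval for 20 minutes at 97 °C). Normal vessels should label. She should score the structure's own wall and encircling layers, ignoring neighboring capillaries, and look for a cellular lining, luminal erythrocytes and branches. These must be read together, since ruptured megalomeronts can hold blood and the actin reaction of true megalomeronts is not established. She should then search further H&E levels.

Structures with actin-positive cells in or around the wall, a vascular feature and no central body should be described separately as intravascular clusters consistent with meronts. Other unresolved structures stay unstaged. Only those showing a central body within one enlarged host cell belong in her megalomeront measurements.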